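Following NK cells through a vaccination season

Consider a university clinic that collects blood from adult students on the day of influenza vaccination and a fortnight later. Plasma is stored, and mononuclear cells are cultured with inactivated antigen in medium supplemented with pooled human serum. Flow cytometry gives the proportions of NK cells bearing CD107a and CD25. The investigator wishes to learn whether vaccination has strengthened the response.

Neither proportion will change much, because antibodies in the supplement already sustain both. CD25 requires IgG and type I interferon but shows no clear IL-2 requirement.

Cells and antibodies therefore need separate tests. To assess cells, compare control-subtracted IFN-γ between visits in one serum lot, used both whole and after protein G depletion. Stratify by cytomegalovirus status, since infection blunts the boost. To assess antibodies, expose the same baseline cells to the student's plasma from each visit and compare CD107a within vaccine types. Intramuscular vaccination can produce an increase, although reports conflict and each laboratory should test these patterns itself.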